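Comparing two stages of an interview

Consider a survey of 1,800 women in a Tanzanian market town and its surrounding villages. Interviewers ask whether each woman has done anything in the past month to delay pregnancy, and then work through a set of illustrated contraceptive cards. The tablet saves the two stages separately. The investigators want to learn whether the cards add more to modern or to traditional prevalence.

Ask every woman about every card she has not already mentioned, above all without skipping the clinic methods. It seems safe to assume that anyone with an implant or a recent injection would say so, yet reports of these can double in some communities when they are named. Condoms and lactational amenorrhea also go unmentioned.

With categories fixed beforehand, compute the weighted percentage-point change in three groups: modern only (ΔM), traditional only (ΔT) and both (ΔC). Modern prevalence rises by ΔM + ΔC under either counting rule.

Standard coding keeps only a woman's most effective method, so a pill user who adds withdrawal remains modern. Traditional prevalence then rises by just ΔT, often a point or two, and the modern gain should be expected to win. Counting every method raises the traditional gain to ΔT + ΔC, and either category may lead. Present both comparisons.

Researchers have not found this consistently. Check it by piloting in town and villages separately, asking for insertion or injection dates to help detect overreporting.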